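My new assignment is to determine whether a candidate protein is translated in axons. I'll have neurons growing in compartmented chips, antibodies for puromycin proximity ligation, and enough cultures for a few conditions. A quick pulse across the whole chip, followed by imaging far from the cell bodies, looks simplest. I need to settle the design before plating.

Being quick and far away won't prove origin. Rat cortical neurons show axonal Rtn-1C puncta beyond 750-µm grooves after just 15 minutes of soma-side puromycin. That may or may not hold for my candidate, so I'll start with axon-only dosing and check both directions. One chip gets axonal puromycin at 1.8 µM for 15 minutes, then immediate fixation. Another gets 90 minutes of axonal 40 nM emetine first. A sister gets somatic puromycin alone. I'll image both sides of each, and call translation local if axon-only puncta exceed the emetine level while somata stay virtually blank.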